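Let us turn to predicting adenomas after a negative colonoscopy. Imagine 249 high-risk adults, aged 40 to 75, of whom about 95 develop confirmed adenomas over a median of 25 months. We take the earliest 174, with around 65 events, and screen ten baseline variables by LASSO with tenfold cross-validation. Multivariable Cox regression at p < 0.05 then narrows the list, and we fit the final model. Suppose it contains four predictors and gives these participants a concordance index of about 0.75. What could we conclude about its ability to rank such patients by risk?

Your 0.75 begins with an adenoma that grows, or was missed at baseline, and is then found and confirmed. Undetected lesions remain among the non-events, which usually blurs discrimination. Detected ones take the date of the colonoscopy, so the ranking partly reflects scheduling. That would matter if your predictors strongly determined who returned early, but nothing here establishes this, and comparing surveillance intervals across risk groups would check it.

Those records then pass through LASSO, significance screening and refitting. Each selection step can retain chance associations, and the final refit discards LASSO's shrinkage. Cross-validating the penalty does not validate this whole sequence, so scoring the same 174 people credits some noise as signal.

How much could that contribute? With 65 events and only ten candidates, I would roughly expect optimism of 0.02 to 0.05. Erasing the result would require about 0.25, which is implausible for such a limited search. Sampling uncertainty is of similar or greater size than the optimism, at roughly 0.07 either way.

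Finally, the split leaves behind 75 later patients with about 30 events. They provide an independent check, although an imprecise one, with a margin of roughly 0.1.

You can reasonably conclude that the model has real, moderate ability to rank such patients by risk of detected adenoma. It orders about three quarters of comparable pairs correctly here, and I would expect roughly 0.70 to 0.73 in similar new patients. Report 0.75 as apparent performance, bootstrap the entire selection procedure to correct it, and test the frozen model on the remaining 75.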